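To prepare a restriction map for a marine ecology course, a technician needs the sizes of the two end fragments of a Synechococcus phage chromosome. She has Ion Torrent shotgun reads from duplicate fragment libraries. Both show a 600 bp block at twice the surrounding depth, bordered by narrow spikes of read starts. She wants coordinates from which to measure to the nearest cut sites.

An end fragment extends from a cut site to the physical terminus. A read spike, however, marks the outermost base commonly surviving into the library. The doubled block, produced by two terminal repeat copies, stops at that same surviving base. Spike and block thus share any terminal loss, and duplicate preparation can reproduce it.

It follows that each true fragment size equals the predicted size plus that end's unknown loss. Ion Torrent libraries can miss roughly 75 bp at one end and nothing at the other, so verifying one fragment does not validate its partner. Few genomes support that figure, so it cannot serve as an offset or upper bound.

The missing information survives in virion DNA. Use it directly as a Sanger template, with an outward primer inside the repeat 150–250 bp from each spike, and read well beyond the spikes. Extension stops on the terminal copy and continues on the other, roughly halving the signal and leaving an untemplated A. Measure from the base preceding that A.

Pending both traces, label the ends approximate and the 600 bp repeat a likely minimum.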